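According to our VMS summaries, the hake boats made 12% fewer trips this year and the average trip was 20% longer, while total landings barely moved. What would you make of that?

On its face, the fleet is landing the same catch in fewer, longer trips. Days at sea are up about 6%, landings per trip up 14% and landings per day down 5%, which is too little to say much about the stock. Steady landings may simply reflect the quota.

First, though, compare VMS trip counts with logbooks or sales notes for both years. Units can fall silent in port even where reporting is mandatory, and missed port calls merge trips and add harbour time, producing much the same pattern. If recorded landing events haven't fallen, look for trips spanning two landings and check harbour boundaries and reporting gaps. Split where a boat vanishes inbound and reappears outbound with time to have landed, counting only travel to and from the dock.

If landing events have fallen too, compare each boat with itself. Longer trips by the same boats suggest more distant grounds or fuel saving, while unchanged trips suggest that short-trip boats have dropped out.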